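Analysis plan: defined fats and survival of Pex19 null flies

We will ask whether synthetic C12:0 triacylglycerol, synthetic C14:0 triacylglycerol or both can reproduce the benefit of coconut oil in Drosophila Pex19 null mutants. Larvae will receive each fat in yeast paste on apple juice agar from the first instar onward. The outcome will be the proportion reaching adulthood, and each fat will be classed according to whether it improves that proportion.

Medium. All conditions will run on agar made without nipagin (methylparaben, Tegosept). This routine antifungal hides the rescue of these mutants by both synthetic fats. Coconut oil rescues despite it, so standard plates would give a convincing positive control alongside two false negatives. No later analysis could recover the missing benefit.

Preparation. Plates will be freshly poured with 2% agar, 2.5% sucrose and 25% apple juice. Fresh paste will be made from 42 g of yeast and 10 ml of tap water. Each fat will be mixed in at 5%, a starting dose taken from coconut oil.

Groups. The four diets will be plain paste, coconut oil, C12:0 and C14:0. Mutants and healthy flies will each receive all four. Every condition will begin with five plates of 25 first-instar larvae, making 40 plates. We will record microbial growth on each.

Calculation. Survival on a plate will be its number of adults divided by 25. Plates are the replicates, since larvae on one plate share their food and surroundings. The effect of a fat will be mean survival of supplemented mutants minus mean survival of plain-paste mutants, reported with a confidence interval. Omitting nipagin does not itself rescue, and having the baseline on identical agar separates the supplement's effect from any effect of the medium.

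Controls. Coconut oil should clearly raise mutant survival, confirming that the larvae can respond to diet. Healthy flies on each fat will be compared with healthy flies on plain paste to reveal harm from the preparation. This matters because the synthetic preparations slightly lower healthy survival on standard plates.

Decision. A fat that fails on our medium will be examined for purity, dose and uptake before it is dropped. A fat that improves on the matched baseline will be reported as rescuing, with the nipagin-free recipe stated beside the result.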